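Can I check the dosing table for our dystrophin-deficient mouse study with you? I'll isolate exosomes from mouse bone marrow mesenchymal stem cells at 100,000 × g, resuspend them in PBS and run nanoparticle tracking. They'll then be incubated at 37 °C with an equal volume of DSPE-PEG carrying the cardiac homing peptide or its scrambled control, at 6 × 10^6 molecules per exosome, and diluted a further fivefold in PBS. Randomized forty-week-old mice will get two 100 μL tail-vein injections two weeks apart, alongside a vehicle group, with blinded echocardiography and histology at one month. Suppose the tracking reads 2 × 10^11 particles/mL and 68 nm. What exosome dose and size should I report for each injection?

DSPE-PEG anchors its lipid tails in the exosome's outer leaflet, leaving the PEG and peptide projecting outwards, and whatever doesn't insert mostly forms micelles. Your tracking comes before both labelling and dilution, so it describes the starting stock.

For the count, the equal volume halves 2 × 10^11/mL, and the fivefold dilution brings it to 2 × 10^10/mL. That makes a nominal 2 × 10^9 particles per 100 μL injection, or 4 × 10^9 per mouse.

Now, how much of that lipid can fit? A 68 nm sphere has about 14,500 nm² of surface, enough for roughly 20,000 outer lipids. You're adding six million per exosome, about 300 times that, with no removal step. So over 99% can't be accommodated, and the incubation contains about 1 mM DSPE-PEG, far above its micelle threshold. Each injection would carry roughly 20 nmol of conjugate, mostly unattached. That excess could remodel the vesicles, and the free homing peptide could compete for cardiac binding sites, which the scrambled control won't correct for.

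I'd list 68 nm only as the size before modification, and 2 × 10^9 only as the input-equivalent dose. Before dosing mice, titrate the lipid down, remove the excess by size-exclusion chromatography, and repeat tracking on both final preparations. Tracking alone would miss most of the small micelles. Then adjust each to 2 × 10^10/mL and report those measured sizes.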